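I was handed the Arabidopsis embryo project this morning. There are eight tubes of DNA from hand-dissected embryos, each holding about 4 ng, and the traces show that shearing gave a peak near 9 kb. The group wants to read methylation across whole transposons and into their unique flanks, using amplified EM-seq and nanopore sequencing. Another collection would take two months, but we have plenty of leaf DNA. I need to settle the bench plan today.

What will limit me is the number of strands that still join two adapters when PCR begins. At 9 kb, each is a large target, and a single break removes it. My habit would be to denature in 20% formamide at 85 °C, but that costs yield with long, scarce DNA, most likely through heat damage. Cycling harder would just give me duplicates.

I can let solvent do more of the melting. Formamide takes off about 0.6 °C per percentage point, so going from 20% to 67% lowers the melting temperature by roughly 28 °C. That easily pays for turning the block down five degrees.

After adapter ligation, TET2/BGT protection and the bead cleanup, I will elute in 6.6 µL. Should I end up with more, I will concentrate all of it. I will add 13.4 µL formamide, give the 20 µL mixture 10 minutes at 80 °C, and have ice ready to chill it immediately.

It is tempting to wash out all that formamide, but APOBEC tolerates it once diluted, and another cleanup would lose DNA. I will add the deamination reagents directly, making 100 µL with 13.4% formamide. When that incubation ends, I will purify, amplify with KOD One, which copies long uracil-containing templates, and clear small products with 0.85 volumes of ProNex beads. An N50 near 5 kb is realistic, so I should warn the group that the longest elements may not be spanned.

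Plants methylate non-CpG cytosines, so I will spike in unmethylated lambda DNA at the outset to measure conversion.

Support for these conditions is narrow, and I cannot assume the same gain in plants. I will rehearse both denaturations on 4 ng portions of sheared leaf DNA with the same cycle count. Duplicates and cytosine coverage at matched depth will decide the matter, since raw output can mislead.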